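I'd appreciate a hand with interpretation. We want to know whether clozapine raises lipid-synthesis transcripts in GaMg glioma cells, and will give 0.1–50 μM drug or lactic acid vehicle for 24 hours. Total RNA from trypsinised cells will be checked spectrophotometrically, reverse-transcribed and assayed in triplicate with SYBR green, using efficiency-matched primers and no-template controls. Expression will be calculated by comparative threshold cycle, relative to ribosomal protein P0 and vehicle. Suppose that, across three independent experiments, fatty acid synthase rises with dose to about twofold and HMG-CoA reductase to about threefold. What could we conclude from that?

Both results are ratios to P0, so the first thing to consider is whether clozapine could be lowering P0 instead of raising the targets. To explain even the twofold change, P0 would have to halve, and that alone would move both targets equally, so it could not give twofold for one and threefold for the other. P0 is an abundant, generally stable transcript, and a halving would appear in your existing data as roughly a one-cycle delay at equal RNA input. A more plausible drift of 10–20% would adjust the fold changes a little without removing them.

The pattern also makes biological sense, since both genes are controlled by SREBP transcription factors. Its dose dependence and reproduction in three independent experiments, against the matched vehicle, add confidence.

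You could conclude that 24 hours of clozapine raises lipid-synthesis transcripts in GaMg cells in a dose-dependent way, with fatty acid synthase mRNA reaching about twofold and HMG-CoA reductase mRNA about threefold. Both the fatty acid and cholesterol branches respond, consistent with SREBP activation.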